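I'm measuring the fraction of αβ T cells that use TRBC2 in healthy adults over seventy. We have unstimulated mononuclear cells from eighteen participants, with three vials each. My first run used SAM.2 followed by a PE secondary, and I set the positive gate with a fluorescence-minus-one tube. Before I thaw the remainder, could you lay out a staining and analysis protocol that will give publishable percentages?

Nearly every healthy αβ T cell carries either TRBC1 or TRBC2, so a good stain for both should leave almost none unlabeled. This lets you detect missed positives, which a fluorescence-minus-one tube cannot do. It matters because TRBC2 antibodies perform unequally. Indirect SAM.2 staining may capture most positives in one person and miss about a third in another.

1. Try SAM.2 alongside JX1.1 or KFNM, in separate tubes, on several participants. The evidence comparing clones is limited and laboratories disagree, so choose by the separation you see rather than by quoted affinity.
2. Include directly conjugated JOVI.1 for TRBC1, CD3, TCRγδ and a viability dye in each tube. Compare with JOVI.1 alone to confirm its signal is preserved, and make sure the secondary detects only the TRBC2 antibody.
3. Select lymphocytes, singlets, live cells and finally CD3+TCRγδ− events.
4. Plot TRBC1 against TRBC2. Look for two distinct clouds, around 1–2% double positives and no more than roughly 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points. A ratio near the usual 1.6 is insufficient by itself.
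5. If TRBC1 is well resolved but double negatives are common, suspect the TRBC2 stain and keep those cells in the denominator. Suppose 100 cells include 36 with TRBC1 and 64 with TRBC2, of which you detect 44. Using only single positives gives 44/80, or 55%, still nine points low.
6. With a passing reagent, run everyone and report 100 × TRBC2+ αβ cells / all αβ cells.
7. If none passes, use 100 × TRBC1-negative αβ cells / all αβ cells, only where TRBC1 forms two clean peaks, cutting at the valley. Label it inferred. It omits double positives and is inflated by stray γδ cells or missed TRBC1+ cells.

Do not extend step 7 to recently activated cells or patients. Activated or malignant cells can lose surface receptor, and TRBC1 alone can give spurious dim populations even in patients without T cell cancer.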